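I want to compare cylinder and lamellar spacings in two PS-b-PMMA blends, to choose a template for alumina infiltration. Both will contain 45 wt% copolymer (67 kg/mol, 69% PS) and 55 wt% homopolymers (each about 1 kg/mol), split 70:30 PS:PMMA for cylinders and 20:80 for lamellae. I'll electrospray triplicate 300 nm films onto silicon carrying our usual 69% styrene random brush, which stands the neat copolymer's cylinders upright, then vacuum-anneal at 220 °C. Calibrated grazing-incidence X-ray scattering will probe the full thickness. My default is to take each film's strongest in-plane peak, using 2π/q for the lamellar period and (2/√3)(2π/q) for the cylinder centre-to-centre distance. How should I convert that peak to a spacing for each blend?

Let's start with composition. The copolymer contributes 31% PS to each blend, giving about 70% overall in the first and 42% in the second. Such short homopolymers should swell their own blocks, so cylinders and lamellae are reasonable expectations, provided that composition survives processing.

But 1 kg/mol is only about ten repeat units, with shorter chains in the distribution, and you're holding a thin film at 220 °C under vacuum. The homopolymer amounts to roughly 165 nm of material. For free evaporation, a vapour pressure of only about 10⁻⁵ Pa would remove that in around an hour, and diffusion across 300 nm of melt offers little protection. Substantial loss is therefore a real risk. It would push both blends towards the neat copolymer's 69% PS. The first would stay cylindrical with an altered spacing, while the intended lamellar blend could become cylindrical too.

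The strongest peak wouldn't tell you, because it gives a periodicity without identifying the structure. Treating upright cylinders as lamellae would put their centre-to-centre distance 13% too low and assign the wrong template, with all three replicates agreeing.

Orientation matters as well, since a brush that suits 69% PS needn't suit 42%. Flat lamellae would put their repeat along the surface normal, leaving no corresponding in-plane peak. Lying cylinders give off-axis spots whose lateral component is not the full q.

So I'd choose the conversion only after indexing each film's full two-dimensional pattern. In-plane rods at 1:√3:2:√7 support upright hexagonal cylinders, for which (2/√3)(2π/q) is right, whichever recipe you sprayed. Orders at 1:2:3 without hexagonal reflections support lamellae, for which you use 2π/q along the stacking direction. Fit lying cylinders from both refraction-corrected components. Because a weak √3 peak can vanish at a form-factor minimum, image any ambiguous film by AFM or SEM, and until then report its 2π/q only as an unassigned spacing.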